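Dear colleague,

Can people stop using a strategy just because you ask? Researchers who rotate the visual feedback of a reach tell volunteers, on occasional trials, to abandon deliberate aiming. Whatever correction remains is called unconscious learning. But some aiming probably survives the instruction, making unconscious learning appear improved when it is unchanged or even reduced.

What travels beyond that field is that ordering something off does not establish a zero. The residue gets booked to whichever process you meant to isolate.

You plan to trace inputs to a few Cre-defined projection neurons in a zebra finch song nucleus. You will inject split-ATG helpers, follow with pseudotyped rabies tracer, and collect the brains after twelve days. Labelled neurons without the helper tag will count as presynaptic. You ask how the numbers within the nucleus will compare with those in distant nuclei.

Your scoring relies on a similar order being obeyed perfectly, and with so few true events, slight disobedience could count heavily. Cre dependence is your instruction, direct tracer entry your lingering aim, and synaptic spread the process that gets the credit. In hippocampus, untagged false inputs appear near the injection despite split ATGs and pseudotyping, probably because a little TVA receptor is made without Cre. They can equal a starter's local inputs, although distant regions are spared. I cannot promise that finches behave alike, but I suspect your nucleus will look more self-connected than it is.

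To find out, give several birds everything except Cre, keeping batches, doses, coordinates, sampling and the twelve days identical. If the pattern holds, they should show local cells and no distant ones. In that event, take their mean off your local counts and leave distant counts alone. Then take off the highest control count instead, bird by bird, and describe local inputs as dominant only if they still are.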